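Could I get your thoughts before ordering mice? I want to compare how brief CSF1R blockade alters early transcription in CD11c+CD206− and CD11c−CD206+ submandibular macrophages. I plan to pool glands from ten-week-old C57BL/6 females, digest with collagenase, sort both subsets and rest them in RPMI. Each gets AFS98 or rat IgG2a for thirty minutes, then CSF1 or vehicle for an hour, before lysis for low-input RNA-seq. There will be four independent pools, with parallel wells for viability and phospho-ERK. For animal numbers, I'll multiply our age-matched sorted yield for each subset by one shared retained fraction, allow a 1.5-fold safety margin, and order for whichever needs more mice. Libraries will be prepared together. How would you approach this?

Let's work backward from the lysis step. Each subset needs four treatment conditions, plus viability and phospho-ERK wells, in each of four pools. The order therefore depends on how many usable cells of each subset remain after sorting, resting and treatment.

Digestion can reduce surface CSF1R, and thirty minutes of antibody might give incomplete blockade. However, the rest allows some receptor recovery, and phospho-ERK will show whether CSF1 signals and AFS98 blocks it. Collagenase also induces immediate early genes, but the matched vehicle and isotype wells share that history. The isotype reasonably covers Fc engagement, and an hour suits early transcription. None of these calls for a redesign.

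That leaves the shared retained fraction, so what losses does it have to cover? Differences in abundance, release from tissue and sorting efficiency are already in our separate age-matched yields. After that, both subsets go through the same rest and ninety minutes of treatment. They may stick to plastic or survive somewhat differently, but our margin tolerates recovery a third below what we assume.

A single fraction would be unsafe if we were injecting AFS98 and harvesting days later. Depletion could then change which subset was limiting, and because results vary between labs, we would have to check our own regimen. In this design, the antibody first reaches cells that have already been collected and counted. Substantial death from blockade is unlikely in so short an exposure, and the viability wells will monitor it.

I would place the order on the proposed calculation, using one handling fraction, the 1.5-fold margin and whichever subset needs more mice, probably the CD206-positive one. We can then run the four independent pools as designed.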